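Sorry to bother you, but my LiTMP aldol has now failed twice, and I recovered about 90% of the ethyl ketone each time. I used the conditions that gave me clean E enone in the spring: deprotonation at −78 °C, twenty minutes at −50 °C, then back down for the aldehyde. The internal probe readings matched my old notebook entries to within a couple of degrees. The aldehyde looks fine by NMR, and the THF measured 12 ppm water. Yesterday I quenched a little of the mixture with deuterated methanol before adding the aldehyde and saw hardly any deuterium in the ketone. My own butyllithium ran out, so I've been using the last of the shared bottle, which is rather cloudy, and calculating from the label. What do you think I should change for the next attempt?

Change the butyllithium, and titrate the new bottle before you use it. The cloudy remains of a shared bottle have probably lost much of their strength to air and moisture, so calculating from the label leaves you with very little LiTMP. Your deuterium quench was the right experiment: together with the recovered ketone, it shows that the enolate is barely forming. Keep your temperatures, THF and aldehyde as they are.

To titrate, dissolve about 200 mg of accurately weighed, dry diphenylacetic acid in 5 mL of dry THF under inert gas, and add the butyllithium dropwise until a yellow color persists. The millimoles of acid divided by the milliliters added give the molarity. Do it twice. Titrating the old bottle would confirm the diagnosis, but I wouldn't compensate with a larger volume, because the accumulated alkoxides can change the aldol selectivity. Label it and send it for disposal, still treating it as pyrophoric.

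Make the LiTMP with your spring quantities, keeping TMP in roughly 5 to 10% excess over butyllithium. If your notes don't specify the conditions, 15 to 30 minutes at 0 °C before cooling to −78 °C is usual. Use it promptly.

After the hold at −50 °C, repeat the deuterium check, transferring the aliquot quickly into excess deuterated methanol and working it up at once to limit exchange. Doing this first on a small trial saves holding the whole batch while you run the NMR. Once you see high incorporation, go ahead with the aldol. Your recovered ketone can be reused if it is dry and its NMR is unchanged.

If incorporation stays low with titrated base, suspect wet TMP next, then moisture in the ketone or a leak, none of which the THF reading would reveal. Distill the TMP from calcium hydride, dry the ketone by evaporating from toluene two or three times, and replace the septa. Most likely, though, the new bottle is all you need.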